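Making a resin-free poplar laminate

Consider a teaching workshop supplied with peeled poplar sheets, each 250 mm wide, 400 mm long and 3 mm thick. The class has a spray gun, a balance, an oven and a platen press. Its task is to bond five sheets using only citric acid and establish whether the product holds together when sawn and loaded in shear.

Build the stack so that acid-treated wood always meets plain wood. Many glues are applied to both halves of a joint, but doing so here invites gross separation of the plies. Citric acid works by reacting with lignin and carbohydrates in surfaces that must touch closely. A second coating might hinder contact, add steam or damage the wood, although none of these explanations is established.

Multiply sheet area in square metres by 134 to obtain the grams of 50% solution per joint, here 13.4 g. Deliver this to the top of every sheet except the uppermost, and label those faces. Oven-dry for six hours at 60 °C, then stack with labels upward and grain parallel. Press at 180 °C, starting with five minutes at 1.5 MPa and ten at 3.0 MPa. Step down through 1.5 and 0.5 MPa, allowing 2.5 minutes each.

A satisfactory panel has unbroken joints and withstands at least 1 N/mm² in dry shear. Since the advice against two coatings has only qualitative support, a class can usefully press both versions and compare them.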